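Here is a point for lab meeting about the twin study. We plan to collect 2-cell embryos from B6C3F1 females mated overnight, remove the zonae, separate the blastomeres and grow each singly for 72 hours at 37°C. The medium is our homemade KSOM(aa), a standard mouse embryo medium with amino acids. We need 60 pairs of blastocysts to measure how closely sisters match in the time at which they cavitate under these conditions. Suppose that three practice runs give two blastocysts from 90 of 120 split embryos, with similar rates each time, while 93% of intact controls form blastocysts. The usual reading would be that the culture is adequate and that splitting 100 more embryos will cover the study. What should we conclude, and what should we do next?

Ninety pairs from 120 embryos is a 75% yield, so another 100 should give about 75 pairs. Chance variation in the new batch is about four pairs, and uncertainty in the practice rate adds about four more, giving a combined standard deviation near six. Your target of 60 sits roughly two and a half standard deviations below expectation. The similar rates across three runs give no hint that bad days will widen this much.

Could the homemade medium be marginal in a way that intact embryos conceal? Single blastomeres without zonae might well be more sensitive, but you have tested them directly. If sisters succeed independently, 75% of pairs implies about 87% per half embryo, close to the 93% for intact controls. Even if failures always strike both sisters, the figure is 75%. That is good performance after splitting.

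Starvation or waste accumulation is also implausible. A half embryo uses nutrients at picomoles per hour, whereas even a 10 microlitre drop holds nanomoles of pyruvate and much more lactate. Growing singly forfeits any benefit from neighbours, but that cost is already included in your yield.

The time window deserves a look, because a cutoff through the middle of cavitation would discard late sisters and flatter the match. From what I know of mouse development, half embryos cavitate on roughly the normal schedule despite having fewer cells, around two days after the 2-cell stage. Seventy-two hours leaves most of a day to spare, so serious truncation is unlikely.

Overnight mating does spread fertilisation over several hours, but sisters share that starting time, so it cancels from the difference within each pair. Culture might also shift timing relative to the uterus, and only pairs with two blastocysts can be scored. Neither undermines your question, which concerns successful pairs under these conditions.

The culture is adequate, and I think it very likely that you will reach 60 pairs. Tell the lab meeting that you will split the next 100 embryos using the same medium and procedure.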